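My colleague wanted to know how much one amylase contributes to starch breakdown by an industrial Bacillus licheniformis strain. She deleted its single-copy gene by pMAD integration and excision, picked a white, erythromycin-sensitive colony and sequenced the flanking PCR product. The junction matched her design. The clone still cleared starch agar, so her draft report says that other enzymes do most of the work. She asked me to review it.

The conclusion has to wait until she shows that the gene is absent from the whole genome. Her sequence describes one locus, while color and sensitivity describe only the vector. In Bacillus subtilis, some clones acquire a copy of the target elsewhere during pMAD deletion, even from a single-copy parent. Such a copy, if expressed, could account for her halo. The evidence is only a brief observation, with no known frequency, and it may not carry over to her species, but testing her clone is cheap.

She should design two primers wholly inside the deleted sequence, avoiding the homology arms, retained coding ends and stretches shared with related genes. She should then test several independent, colony-purified candidates beside parental DNA and a no-template control, and amplify an unrelated locus from each candidate's DNA.

A clone passes if it lacks the internal product while the parent and unrelated locus amplify and the no-template lane stays blank. A band could mean a displaced copy, mixed culture or contamination, so she should restreak, retest fresh DNA and discard persistent positives. She can then repeat the starch assay on clones that pass.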